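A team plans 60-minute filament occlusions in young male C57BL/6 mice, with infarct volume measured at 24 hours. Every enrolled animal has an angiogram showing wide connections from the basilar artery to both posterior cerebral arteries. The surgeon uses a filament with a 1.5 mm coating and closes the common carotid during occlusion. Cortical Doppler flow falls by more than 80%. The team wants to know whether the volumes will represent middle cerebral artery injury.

Lesion volume sums all territories that lose their supply. The posterior cerebral artery can draw from the carotid or the basilar. Where the basilar link is missing, carotid closure can add a posterior infarct, roughly doubling the total and calling for an open-carotid technique.

Here, every mouse has that link, and the short coating should leave it unobstructed. Posterior supply therefore persists, and the volume reflects middle cerebral injury. Close the carotid as planned and measure normally. Findings on posterior injury vary among labs, so confirm this on the routine sections.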